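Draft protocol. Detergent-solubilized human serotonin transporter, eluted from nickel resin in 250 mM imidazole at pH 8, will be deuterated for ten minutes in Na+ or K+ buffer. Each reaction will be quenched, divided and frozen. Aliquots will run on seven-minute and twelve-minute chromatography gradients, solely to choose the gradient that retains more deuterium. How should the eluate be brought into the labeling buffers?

Comments. Dilution would carry an additive into two protein states, and an additive that affects only one of them biases any comparison between them. Imidazole does raise this transporter's exchange in K+, including in transmembrane helices 10 and 12, while barely affecting it in Na+. The cause is unknown.

That may well happen here, but it misleads only when uptake is compared across labeling conditions. This protocol compares aliquots of a single quenched reaction. Whatever imidazole did during labeling, both gradients receive identically deuterated protein, so it cannot decide which loses less label. Simple dilution is suitable.

1. Dilute the eluate into each ion buffer, equilibrate and label.
2. Quench cold at pH 2.5, mix, divide and freeze.
3. Thaw aliquots identically and run three per reaction on each gradient.
4. Compare the same peptides within each reaction, and choose the gradient that retains more deuterium.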